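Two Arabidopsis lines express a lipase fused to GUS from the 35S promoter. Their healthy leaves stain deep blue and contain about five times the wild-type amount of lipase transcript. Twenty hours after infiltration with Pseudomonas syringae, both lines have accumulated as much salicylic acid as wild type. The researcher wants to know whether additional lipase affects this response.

**Question 1. Why can the healthy leaves not settle this?**

They may exaggerate or underestimate expression at the infection site. Output from 35S can decrease, hold or increase within a day. Support for a decrease is slim, and laboratories get different outcomes for no known reason, so each construct needs checking. Induction of the native lipase gene could also wipe out the fivefold lead.

**Question 2. What should be measured?**

Split infiltrated leaves at 20 hours between salicylic acid and expression assays. Include both lines and wild type, with untreated and time-matched mock controls. Quantify transcript and protein, detecting native and fusion products, against references that stay stable during infection. Blue colour alone is insufficient, because saturated staining can conceal a loss.

**Question 3. Suppose a line has 10 transcript units after mock treatment and 22 after infection, while infected wild type has 20. What follows?**

Retention is 22/10, or 2.2, but overexpression is only 22/20, or 1.1. The transcript advantage has essentially gone. Unless the protein remains in excess, this harvest does not test additional lipase.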